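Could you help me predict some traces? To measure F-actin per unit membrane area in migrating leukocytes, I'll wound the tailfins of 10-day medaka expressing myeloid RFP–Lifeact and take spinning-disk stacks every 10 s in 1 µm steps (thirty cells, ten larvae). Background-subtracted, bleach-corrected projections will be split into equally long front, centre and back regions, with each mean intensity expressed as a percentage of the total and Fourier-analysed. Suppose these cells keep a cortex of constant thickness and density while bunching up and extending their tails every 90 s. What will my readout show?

The signal begins as Lifeact bound to cortical actin, plus some free probe. With constant cortical thickness and density, the bound signal per unit membrane area is constant. The camera, however, records light per voxel. When the tail bunches, folds and steep surfaces pack more cortex into each voxel and each viewing column, and 1 µm steps cannot resolve fine folds.

Projection then discards the membrane area. A sum projection adds the stacked layers, while a maximum projection still brightens where folds are unresolved. Background and bleach corrections remove neither effect. Packing the same cortex into two-thirds of the footprint would raise its summed mean by about half, so the effect is easily large enough to detect.

Converting to percentages spreads it further. If regional means go from 1:1:1 to 1:1:1.5, the back rises from 33% to 43%, while the unchanged front and centre fall to 29%. Redrawing the thirds as the cell shortens also moves material between regions.

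The traces should therefore oscillate, with the back peaking during bunching, the front in antiphase, and a Fourier peak near 11 mHz, or 90 s, well resolved by 10 s sampling. This would resemble actin redistribution although actin per membrane area never changes. Measuring that quantity requires a ratio of Lifeact to a co-imaged uniform membrane marker, which should stay approximately flat.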